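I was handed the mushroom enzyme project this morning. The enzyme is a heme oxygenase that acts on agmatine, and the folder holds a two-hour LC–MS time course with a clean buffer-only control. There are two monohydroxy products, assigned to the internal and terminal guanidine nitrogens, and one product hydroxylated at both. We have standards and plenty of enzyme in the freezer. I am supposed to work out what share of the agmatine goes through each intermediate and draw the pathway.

Normally I would take the ratio of the two monohydroxy products as the branching ratio, but that assumes both come straight from agmatine. A dihydroxyguanidine can fall back to a monohydroxy compound on its own. If the first hydroxyl is the one lost, I would see a second "intermediate" that really lies downstream. The buffer control is no help, since it never made anything that could decay.

I only know of suggestive evidence from one arginine enzyme, so I need to see whether agmatine's product behaves this way.

I will rerun the time course with extra early points, remove the protein and inject each sample after an identical short wait. The isomers may coelute, so I will choose distinguishing MS/MS fragments and calibrate them with our standards.

Then comes the part that matters most. I will leave those very supernatants at room temperature and inject them again after six hours, a day and a week, with an internal standard covering drift and evaporation. With the enzyme gone, whatever grows as the dihydroxy compound disappears has a nonenzymatic origin.

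Decay over a week might still be trivial over two hours, so I need a rate. I will fit the dihydroxy concentration to D(t) = D₀exp(−kt) and take each isomer's yield, f, as its gain divided by the loss in D. Multiplying f·k by the area under the D curve, from reaction start to injection, estimates how much of that isomer breakdown put into a fresh sample. The quench could change k, so only a clear surplus will persuade me of another source.

Last, I will feed each isomer to the enzyme to see which goes onward, and inspect the early points, where a breakdown product should trail D.

If decay accounts for one isomer, I will draw a single route with a dashed arrow from the dihydroxy product to that isomer, marked as proposed breakdown. I will quote a branching ratio only if there is independent evidence for two branches.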